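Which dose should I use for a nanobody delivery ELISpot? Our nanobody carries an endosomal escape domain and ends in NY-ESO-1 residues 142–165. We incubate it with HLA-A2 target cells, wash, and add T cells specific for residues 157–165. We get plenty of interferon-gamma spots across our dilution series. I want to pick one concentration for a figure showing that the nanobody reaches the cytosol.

**Best answer:** Change the insert before choosing a dose. Your protein terminates exactly where the epitope does, which can let it bind HLA on the cell surface without being internalized. Washing won't reliably undo that, and no dose tells you which route made the spots.

Use residues 142–180 instead. Those 15 additional native residues should block external loading, leaving the proteasome to create the right end inside the cell. Don't just tack on one or two. Anything below seven risks losing the real signal along with the false one, and 13–16 is the best starting range.

That guidance comes from a different epitope and carrier, so compare a few tails yourself. At 0.2–1 µM, treat separate targets for 3 hours at 4 °C or 18 hours at 37 °C. Take the construct giving the most spots after warm treatment and only background after cold.

For your figure, include an escape-deficient nanobody and receptor-negative HLA-A2 cells. Also check that proteasome inhibition nearly eliminates the response while sparing that to pulsed minimal peptide. A partial drop suggests mixed routes.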